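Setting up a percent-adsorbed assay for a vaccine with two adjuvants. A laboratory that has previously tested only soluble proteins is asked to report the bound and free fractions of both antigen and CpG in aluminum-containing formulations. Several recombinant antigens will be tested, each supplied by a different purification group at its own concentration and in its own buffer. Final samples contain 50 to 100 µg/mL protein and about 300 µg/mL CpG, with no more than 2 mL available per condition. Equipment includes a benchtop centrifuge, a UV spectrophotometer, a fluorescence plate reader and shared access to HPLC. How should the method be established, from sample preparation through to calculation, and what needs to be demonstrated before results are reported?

Pellet the gel, measure free antigen and CpG separately in the supernatant, and calculate binding against matched gel-free controls. First obtain each antigen's full buffer composition and calculate the carryover, because phosphate competes for aluminum, imidazole and reducing agents disturb assays, and the detergent LDAO may precipitate CpG, even in clear-looking samples at neutral pH. Exchange into a common buffer where possible, such as 10 mM histidine with 150 mM NaCl at pH 6.5. Otherwise, match blanks and standards to each buffer.

Prepare triplicate 250 µL samples in low-binding tubes, fixing the aluminum dose, addition order and mixing time (one hour is a reasonable start). Include a gel blank and gel-free antigen, CpG, and antigen plus CpG. Spin at about 10,000 × g for five minutes, then respin the supernatant. Measure the gel-free controls before and after spinning, since precipitation would otherwise pass for adsorption. LDAO doesn't always cause loss, so if a stock contains it, check those controls against detergent-free CpG.

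Measure CpG by A260 after roughly 20-fold dilution, checking A320 for scatter. Protein contributes little unless nearly all the CpG is bound. CpG overwhelms A280, so measure antigen with a fluorescent protein assay, using each antigen as its own standard and testing for CpG interference. Amine-reactive dyes are unsuitable with histidine or Tris. Reversed-phase HPLC is the better choice when buffers interfere.

Percent free is 100 times the supernatant concentration divided by the gel-free control concentration, and percent bound is the remainder. If the control falls short of the input by more than replicate error, resolve that loss first. When the free material is below the quantitation limit, report a minimum, such as greater than 95% bound.

Before reporting, demonstrate specificity, linearity, a quantitation limit near 5% of input, spike recovery of about 80 to 120% in gel supernatant, and between-day CVs below about 15% for each antigen. Show that binding has plateaued with time. Finally, confirm mass balance by extracting pellets with concentrated phosphate or citrate, using fresh samples because desorption gets harder with age.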